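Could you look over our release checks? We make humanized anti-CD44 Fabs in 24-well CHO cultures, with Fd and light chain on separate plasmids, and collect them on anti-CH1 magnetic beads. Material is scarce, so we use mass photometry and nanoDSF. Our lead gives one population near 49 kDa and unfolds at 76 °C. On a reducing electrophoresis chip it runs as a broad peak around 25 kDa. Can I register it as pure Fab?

Not yet. The chaperone BiP usually holds unpaired Fd inside the cell, but certain humanized sequences escape as disulfide-linked Fd–Fd dimers, even with light chain present. These would bind your beads and could give every reading you describe. Mass photometry cannot separate species so close in size.

Spend your next aliquot on non-reduced intact LC-MS. Calculate the Fd–light, Fd–Fd and light–light masses, taking off 2 Da per disulfide and allowing for modifications, then search for all three. Seeing both chains after reduction would leave a mixture possible.

On your next plate, include wells given only the Fd plasmid and use the same beads. Plentiful dimer would reveal a susceptible sequence and supply a standard, without telling you how much is in your lead.

If the lead contains only Fab and Fd–Fd, resolve its reduced chains and measure the calibrated molar Fd:light ratio, R. The dimer fraction is (R−1)/(R+1). Then try fivefold excess light-chain plasmid and retest mass and binding. For now, register it as consistent with Fab, Fd homodimer or a mixture.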